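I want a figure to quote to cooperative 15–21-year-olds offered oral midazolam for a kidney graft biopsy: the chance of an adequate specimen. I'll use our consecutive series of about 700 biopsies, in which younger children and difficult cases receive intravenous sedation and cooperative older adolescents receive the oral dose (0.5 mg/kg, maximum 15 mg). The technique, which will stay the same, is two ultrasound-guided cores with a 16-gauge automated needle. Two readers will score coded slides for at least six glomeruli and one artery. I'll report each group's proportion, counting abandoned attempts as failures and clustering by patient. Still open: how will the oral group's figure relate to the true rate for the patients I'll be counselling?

My first thought is that sedation route is tangled with age. Younger children differ in glomerular density, graft position and ability to keep still, so a gap between the groups could have little to do with the drug. That would matter if I were claiming that one route gives better specimens. But I only need the rate in cooperative older adolescents given oral midazolam, and those are the patients in the oral group. Even a large age effect would leave that figure unbiased.

Next I wonder whether sending difficult cases to intravenous sedation flatters the result. It would if I quoted it to everyone, but future patients will pass through the same selection and have the same needle and technique. Abandoned attempts already count as failures, and I would keep any conversion to intravenous sedation in the oral group as an unsuccessful oral attempt. The 15 mg cap means that nearly everyone receives less than 0.5 mg/kg, but that will be equally true of those being counselled.

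So I expect the oral group's proportion to estimate the true rate for these patients fairly, with no systematic shift in either direction. I would quote it with its patient-clustered confidence interval, whose width depends on the oral group's size rather than all 700 biopsies. As a rough illustration, 90% among 200 biopsies would carry about four to five percentage points either way. I would describe it as the chance of obtaining at least six glomeruli and one artery with this procedure.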